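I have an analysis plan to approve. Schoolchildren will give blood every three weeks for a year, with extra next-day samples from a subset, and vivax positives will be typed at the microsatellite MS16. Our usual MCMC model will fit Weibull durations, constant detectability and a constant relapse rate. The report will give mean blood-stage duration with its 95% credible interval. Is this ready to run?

Anyone would ask about PCR missing sparse parasites, but the next-day samples give me a sound prior for detectability.

What bothers me is that continuation and recurrence leave the same mark in these records. When observations can't separate two explanations, a fit can lean steadily toward one and still look precise.

For us, a child with the same MS16 allele at four visits could have one infection or several linked by relapses. I couldn't guess the direction of error from that alone, but this kind of model is known to favor the broken-up history. It underestimates duration and time to relapse together. We would be telling readers that vivax clears sooner and relapses more often than it probably does, and a narrow interval would give them no warning.

So the fit can run, but I want two amendments. We will simulate our schedule over a grid of durations, shapes, detectabilities and relapse rates, reaching several times the fitted duration, and refit with the same priors. Any true mean that produces an estimate like ours stays plausible. And unless those refits recover long infections, the report will call our duration a probable lower bound, adding that the real mean could be much longer.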